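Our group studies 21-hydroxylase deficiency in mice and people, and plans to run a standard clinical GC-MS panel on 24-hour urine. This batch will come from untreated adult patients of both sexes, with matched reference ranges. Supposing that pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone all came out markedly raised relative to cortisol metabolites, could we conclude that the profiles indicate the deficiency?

A fixed panel assumes that the subject excretes the expected compounds, and it can mislead when carried into a species with different metabolism. In deficient mice, for example, progesterone accumulates and appears as tetrahydroprogesterone with three extra hydroxyls, a marker for both sexes that human analogy misses. Their tetrahydrocorticosterone is informative only in females.

That problem requires a change of species, and your batch involves none. Human adrenals express CYP17A1, so the block raises 17-hydroxyprogesterone and 21-deoxycortisol, whose metabolites are the ones you list. Run the panel as usual. If that pattern appears against your matched ranges, report it as characteristic of 21-hydroxylase deficiency.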